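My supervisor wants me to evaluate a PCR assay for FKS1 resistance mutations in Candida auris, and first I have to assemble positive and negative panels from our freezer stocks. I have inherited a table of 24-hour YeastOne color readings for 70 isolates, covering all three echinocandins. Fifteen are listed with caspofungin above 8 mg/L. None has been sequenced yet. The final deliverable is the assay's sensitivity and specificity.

Most people would start by making those fifteen the positives. But wild-type cells can be inhibited and still metabolize enough to leave every caspofungin well pink. If I put them in the positive panel, correct PCR negatives would count as misses and depress the sensitivity.

I will replate the fifteen and read them at 24 hours. Wherever caspofungin is pink throughout, I will use a magnifying mirror and assign the MIC to the lowest concentration with roughly half the control's growth, marking it as a growth endpoint. It stays off-scale only when no well qualifies.

For micafungin and anidulafungin I will keep the color readings, since judging them by growth hides resistance. Any of the 70 with either MIC above 0.25 mg/L becomes a candidate positive. Waiting for 4 mg/L would leave out many mutants.

That cutoff comes from narrow evidence and is only a screen, so sequencing will determine final membership of both panels. I will include confirmed wild types with all-pink rows among the negatives, then score the PCR against genotype.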